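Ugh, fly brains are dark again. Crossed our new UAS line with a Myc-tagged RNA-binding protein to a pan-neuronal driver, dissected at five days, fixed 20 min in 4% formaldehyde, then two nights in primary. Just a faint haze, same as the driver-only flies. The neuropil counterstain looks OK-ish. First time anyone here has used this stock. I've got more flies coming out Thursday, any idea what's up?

My best bet is that the protein isn't being made at useful levels, since nobody has validated this stock, but a merely OK-ish counterstain means the staining could be contributing too. Check that you scored against every balancer in the cross, that the stock isn't losing its insert, and that the construct really carries Myc. If it's UASp, expect weaker neuronal expression than from UASt.

The next candidate is the anti-Myc. A single Myc tag can be hard to see in whole mounts, particularly with 9E10, so try 9B11 or rabbit 71D10 at around 1:500 and confirm that the secondary matches. Your fixation is standard. Use fresh formaldehyde, 0.5% Triton and 5% goat serum, and give the secondary two nights as well. Look at the cell body rind, where an RNA-binding protein is most likely to sit.

Toxicity is the third possibility, as these proteins often harm neurons. If the expressing class is scarce compared with its balancer siblings, you may be dissecting escapers or the wrong genotype.

On Thursday, the quickest way to separate these is an anti-Myc western on five to ten heads per lane, with driver-only flies and any known Myc-positive sample. Stain some brains that day too, alongside a proven Myc line if you can borrow one. A band of the right size with dark brains points to staining, while no band with a working positive control points to expression. Freeze spare heads for RT-qPCR, because RNA without protein suggests an unstable product or an out-of-frame tag, whereas no RNA suggests the stock or driver.

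I'd also cross the driver to UAS-GFP now to confirm it works, and cross your line to GMR-GAL4, where eye discs give an easy stain. For weak expression, keep adults at 29°C, and for toxicity, use GAL80ts to induce only in adults. If everything stays blank, PCR and sequence the insert and ask for an independent line.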